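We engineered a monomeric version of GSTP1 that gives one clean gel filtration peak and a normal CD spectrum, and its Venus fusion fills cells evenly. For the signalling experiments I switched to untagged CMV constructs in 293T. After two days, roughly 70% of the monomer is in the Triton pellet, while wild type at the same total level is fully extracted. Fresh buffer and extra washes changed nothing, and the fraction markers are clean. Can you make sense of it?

Your monomer is probably folded but only marginally stable, and aggregates when made rapidly at 37 °C. GSTP1 gains much of its stability from dimerisation, and separating the subunits exposes a partly hydrophobic surface. With wild type soluble at the same level and clean markers, I would stop adjusting the extraction.

The earlier results are compatible with this. Gel filtration and CD describe the protein that survived purification, usually measured well below 37 °C. Venus can act as a solubility tag, and even fluorescence doesn't exclude aggregates too small to resolve.

The most useful next experiment is to transfect your current DNA dose, a third and a tenth, balanced with empty vector, and fractionate at 24 and 48 hours. Load equal cell equivalents of total, supernatant and pellet. Include the Venus fusion, since solubility at matched expression would show that the tag is protective. Also shift one well to 30 °C after transfection, as rescue there would support a stability problem.

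Meanwhile, run a CD melt against wild type, and hold some purified monomer at 37 °C for a few hours before spinning it. Incubate another aliquot in cold lysis buffer to check the less likely possibility that it precipitates during extraction.

If lower expression works, move to a weaker promoter or an inducible line and match wild type by soluble protein, ideally in GSTP1 knockout cells. If only the fusion stays soluble, use Venus on both proteins, choosing the A206K version to avoid adding dimerisation. If neither works, try gentler interface substitutions and screen for solubility in cells first.

For now, hold off interpreting the signalling data, because any difference could reflect less soluble GSTP1 or aggregation stress. That matters especially if you are measuring JNK, which misfolded protein can itself activate.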